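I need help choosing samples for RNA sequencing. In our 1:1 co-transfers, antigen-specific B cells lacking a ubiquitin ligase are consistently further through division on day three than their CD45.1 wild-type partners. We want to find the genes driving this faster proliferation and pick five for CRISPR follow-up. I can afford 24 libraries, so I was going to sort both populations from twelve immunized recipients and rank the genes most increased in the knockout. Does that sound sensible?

Spend half of those libraries on control mixes. If the knockouts take limited T cell help from their partners, growth genes may fall in the wild-type cells. Your ranking would show those genes as increased in the knockout, and you could pursue five targets that never changed there.

1. Give six mice knockout plus CD45.1 reference cells, and six mice wild-type littermate plus reference cells. Split them across two experiments containing both groups. Within each, match the reference preparation, allotypes, ratio, dose and immunization.

2. Sort both populations from every mouse, recording each one's highly divided fraction and absolute number. Shares of the donor pool cannot show which side moved. Balance the groups across library batches.

3. Plot division for the knockout (M), its partner (Rm), the littermate (W) and its partner (Rw). Check that W and Rw are similar.

4. Before sequencing, estimate M − W, Rm − Rw and the corrected gap, (M − Rm) − (W − Rw). Calculate confidence intervals with mice as replicates and experiments as blocks. The corrected gap equals the first contrast minus the second, so it still contains any wild-type loss.

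5. Check whether a reference shift appears in both experiments. Accept the reference as stable only if its interval excludes a meaningful share of the gap. Evidence for these shifts comes from a single receptor in mouse B cells, so your ligase may behave differently.

6. Apply the same contrasts to expression. Choose candidates from M − W, which describes the knockout's change under competition. Use Rm − Rw to identify responses in the neighbors. If division changed mainly in the neighbors, look among the knockout's altered genes for ways it might capture more help, and include partner division in the CRISPR readout.

7. Before committing to targets, raise the knockout fraction to see whether the reference shift grows, and compare unmixed transfers to learn whether the phenotype requires wild-type competitors.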